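When you block one process and subtract, you measure everything the blocker changed, whatever its label says.

Take JNJ303, which blocks a potassium current in mammalian hearts. Give it to a zebrafish ventricle and each electrical impulse lasts longer. Yet it hardly blocks the fish's channel. Some other, unknown target is probably responsible, and trusting the label overrates that current.

Or take capsaicin, used to put sensory nerves out of action in studies of vessel dilation. It releases a peptide that also shuts down nitric oxide production in the vessel lining. The nerves get credit for both losses, while the routine control looks normal because other signals compensate.

Now try a prediction in a dairy laboratory.

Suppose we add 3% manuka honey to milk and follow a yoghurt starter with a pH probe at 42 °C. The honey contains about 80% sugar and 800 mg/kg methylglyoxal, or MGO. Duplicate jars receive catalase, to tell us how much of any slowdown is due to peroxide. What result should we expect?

Again one reagent is trusted to remove just one influence. Catalase is our capsaicin, peroxide our nerves, and MGO our nitric oxide. We know from broth cultures that catalase can lessen inhibition by MGO alone, although the mechanism is unsettled. So if the honey slows the starter, I would expect catalase to win back some time, possibly more than peroxide ever cost. In milk that is only a suspicion, and a jar with catalase alone cannot test it.

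You need jars of artificial honey carrying the same MGO, with and without catalase. In broth, low doses of manuka chiefly extend lag, so log for 24 hours and compare when acidification begins, each against plain milk with the same enzyme treatment. If catalase wins back time in the MGO jars, only rescue clearly beyond that amount supports a role for peroxide.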